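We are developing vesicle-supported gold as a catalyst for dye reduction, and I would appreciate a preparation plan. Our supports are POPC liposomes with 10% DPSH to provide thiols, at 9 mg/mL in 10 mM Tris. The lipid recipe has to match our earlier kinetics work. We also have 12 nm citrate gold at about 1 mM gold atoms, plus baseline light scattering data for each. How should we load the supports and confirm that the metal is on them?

The usual approach is to mix the stocks and trust the thiols, but that is likely to leave your catalyst free in solution. Each DPSH carries a negatively charged phosphate, so your supports push citrate gold away before an Au–S bond can form. Because your recipe rules out adding a cationic lipid, use acid to make the membranes positive temporarily.

1. Save some untreated liposomes and measure their zeta potential in Tris. Expect a clearly negative value.
2. Gradually add 1 M HCl to the 9 mg/mL liposomes until the zeta potential becomes positive. This is the decisive step, and it may take a pH of about 2. Do not acidify the gold stock, which would aggregate within minutes.
3. Stir 220 µL of gold and add 100 µL of acidified liposomes as two 50 µL portions, three minutes apart.
4. Keep the mixture stirring for two hours at room temperature.
5. Dialyze against cold Tris overnight, then confirm that the pH has recovered. The gold should remain attached once the acid is gone.
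6. Compare the light scattering with both baselines. You want a Z-average some 15–45 nm larger than the bare supports, with polydispersity at or below roughly 0.2 and neither free gold nor aggregates. Movement of the fitted vesicle peak is insufficient, since it can happen without binding. The final zeta potential will not tell you whether this route worked.
7. Explore other mixing ratios and adopt the richest in gold that does not aggregate.

These conditions come from limited work with DOPC, so verify them for POPC. Take a gold-free sample through the acid and dialysis to see whether the treatment itself changes vesicle size. Surviving dialysis is only indirect evidence of Au–S bonding, so also test supports without thiol before describing the linkage.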